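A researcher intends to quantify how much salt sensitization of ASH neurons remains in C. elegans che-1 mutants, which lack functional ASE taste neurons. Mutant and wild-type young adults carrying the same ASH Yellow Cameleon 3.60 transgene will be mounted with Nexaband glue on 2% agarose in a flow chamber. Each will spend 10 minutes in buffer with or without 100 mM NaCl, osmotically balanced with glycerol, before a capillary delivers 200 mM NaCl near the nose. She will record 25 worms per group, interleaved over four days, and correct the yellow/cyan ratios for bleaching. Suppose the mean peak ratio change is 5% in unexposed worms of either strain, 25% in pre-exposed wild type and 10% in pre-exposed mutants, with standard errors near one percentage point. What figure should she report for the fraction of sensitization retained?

Let's put the subtraction on the board first. Sensitization is the extra response produced by pre-exposure, so wild type gains 25 minus 5, or 20 points, and the mutant gains 10 minus 5, or 5 points. Dividing 10 by 25 would wrongly count the response that was already there.

Now suppose our quotient turned out wrong despite clean controls. Where could that happen? We could look at the conversion of calcium into fluorescence, since a shared transgene and bleaching correction don't guarantee linearity. If the sensor were saturating, the wild-type gain would be compressed and we'd overstate the fraction retained. But Yellow Cameleon 3.60 has a large dynamic range, and a 25% change is modest for it. Some curvature is possible, but severe compression is unlikely, and we are reporting a fraction of the measured response anyway.

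Going back another step, pre-exposure could raise resting calcium, which normalizing each trace to its own baseline would hide. To mimic lost sensitization, that rise would need to be large and specific to the mutants. Nothing here suggests that, and she can check it in the starting ratios she will already have.

Further back is the stimulus. Glycerol matches osmolarity during pre-exposure, but pre-exposed worms then experience a smaller salt step. Both strains get the same steps, however, and their unexposed responses agree. The smaller step also gives a larger response, so it offers no ready explanation for either the sensitization or the strain difference.

She should therefore report that che-1 mutants retain about 25% of wild-type sensitization, calculated as (10 − 5)/(25 − 5) from the ASH peak ratio changes. Each difference has a standard error near 1.4 points, giving roughly 7 percentage points on that fraction and a rough 95% interval of 10 to 40%.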